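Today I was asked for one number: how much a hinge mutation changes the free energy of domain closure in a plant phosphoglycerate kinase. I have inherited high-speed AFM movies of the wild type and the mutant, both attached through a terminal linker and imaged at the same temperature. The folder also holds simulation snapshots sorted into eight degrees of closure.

I need ΔG = −RT ln(Nclosed/Nopen) for each protein, and then mutant minus wild type. Everything therefore rests on the frame counts.

A protein on a linker shifts as successive lines are scanned. If I match static templates, the resulting edge artifacts can decide the winner, however well I constrain tip and tilt. Frames would leak into rare states, and the bias need not cancel between proteins.

So my effort goes into realistic training images. I will render snapshots with a new random displacement and rotation on each line, widening the jitter until it covers the raggedness in both datasets. Each image gets a motionless partner. A transformer will learn states and clean images together, with a loss of cross-entropy plus 100 × mean squared error.

After merging states it confuses on distorted held-out trajectories, I will classify and count the real frames. Orientation comes last, fitted to the denoised image using the assigned state alone. This approach has had little experimental testing, so I want a solution measurement of the populations before trusting my number.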